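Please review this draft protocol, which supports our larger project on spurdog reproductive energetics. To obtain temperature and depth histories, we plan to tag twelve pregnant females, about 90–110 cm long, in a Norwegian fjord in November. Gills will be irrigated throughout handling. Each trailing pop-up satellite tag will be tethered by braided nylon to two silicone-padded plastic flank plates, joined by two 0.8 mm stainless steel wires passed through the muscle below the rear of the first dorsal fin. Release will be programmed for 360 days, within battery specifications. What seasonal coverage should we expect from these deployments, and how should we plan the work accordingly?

If we count 360 days from November, we get all four seasons, provided the sharks survive, the tags keep working and the attachments hold. Gill irrigation reduces the handling risk, females this large are reasonable carriers for a trailing tag, and the battery is within specification. None of that tells us how long the mount will last.

So let's follow the load. Drag passes through the nylon to the plates, and then to two 0.8 mm wires in flexing muscle. The silicone limits skin abrasion, and steady drag should be far below the breaking strength of either nylon or steel. But if we assume roughly one tailbeat every two seconds, we get about 16 million loading cycles in a year. Stainless steel also needs oxygen to maintain its protective oxide film, and under the pads and inside the plate holes we have stagnant, oxygen-poor seawater. That favors crevice corrosion just where bending is concentrated. Pits can start fatigue cracks, and once one wire breaks, the other takes the whole load. Thin wires may also gradually cut through muscle.

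These processes accumulate, and all twelve animals carry the same hardware, so we cannot count on losses being scattered evenly through the year. We could lose most tags within a similar span of months. We cannot calculate that span from the protocol, but with a single November start, early shedding always removes the following autumn first, then summer. Our energetics estimates would then lack the period when upper fjord waters are warmest and metabolic costs may be highest.

We should expect the best coverage in winter and spring, with a substantial risk of sparse or absent records by late summer and autumn. Let's deploy six tags in November and six on pregnant females in late spring, so that about six months of retention could still span the year. We should also enable transmission on premature detachment, so that shed tags report promptly.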